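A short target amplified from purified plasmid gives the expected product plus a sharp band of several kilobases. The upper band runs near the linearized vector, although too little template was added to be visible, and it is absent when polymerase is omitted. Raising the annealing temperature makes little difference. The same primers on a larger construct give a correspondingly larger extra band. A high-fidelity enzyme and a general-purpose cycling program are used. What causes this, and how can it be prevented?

The most likely cause is the polymerase copying all the way around the circular plasmid. Extension does not stop at the opposite primer site on the original template, and a fast, processive enzyme can cover the whole vector during a generous extension step. These long strands overlap across the target, so they can anneal and be filled in, giving a product one plasmid length plus one amplicon long. Any plasmid dimers in the prep provide a direct template for the same product.

This explains why the band needs polymerase and tracks construct size. It also survives a higher annealing temperature because the primers are binding their correct sites. Mispriming in the backbone is the main alternative, but that usually responds to temperature and would not consistently give a band of vector length.

First, shorten the extension to what the target needs, typically 5 to 10 seconds for a few hundred bases with a fast proofreading enzyme. Keep annealing to about 10 seconds too, since the polymerase is active during that step. Use about 10 to 100 pg of plasmid and 20 to 25 cycles, because the long product gains ground once the short one plateaus.

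If the band persists, cut the template with a restriction enzyme that has a site in the backbone but none in the target. This breaks the long route in both monomers and dimers. Running cut and uncut template side by side under the original program is also the quickest confirmation, as the upper band should disappear while the short product remains. For simple screening, ordinary Taq with a short extension is another easy fix.

Existing reactions are still usable if you gel-purify the short band. A standard cleanup column retains both products, and DpnI removes only the methylated template, leaving the newly made long DNA. This matters for cloning, because that DNA carries the origin and resistance marker and can give background colonies.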